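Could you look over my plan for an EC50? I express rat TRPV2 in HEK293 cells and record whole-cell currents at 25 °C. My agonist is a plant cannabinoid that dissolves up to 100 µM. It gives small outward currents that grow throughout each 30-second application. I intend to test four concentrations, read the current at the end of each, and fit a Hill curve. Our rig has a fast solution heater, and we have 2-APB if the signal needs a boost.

An EC50 from those readings would partly reflect when you stopped each application, because a current that is still growing understates its steady-state value. Sensitizing the channel will enlarge the signal, but at 25 °C it can still be climbing minutes later. You need one heat ramp to make the responses large, followed by recording at 42 °C so that they settle. Do not count on 2-APB to replace the ramp.

1. Use calcium-free solutions with 5 mM EGTA outside and 10 mM inside. Take one cell per coverslip, since its neighbors get heated too.
2. Break in at 25 °C and hold at −70 mV without agonist.
3. Heat once to about 60 °C at 5 °C/s. Confirm that inward current activates steeply near 55 °C.
4. Bring the perfusate to 42 °C and keep it there for the whole series.
5. Hold at 0 mV, ramp from −100 to +100 mV at 0.4 V/s every second, and obtain a stable baseline.
6. Apply 10, 30, 60 and 100 µM, waiting for a plateau each time. Add concentrations where pilot responses change most.
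7. Subtract the primed 42 °C baseline. Fit I = Imax/[1 + (EC50/c)^h], where c is concentration and h is the Hill coefficient, separately at −100 and +100 mV.
8. Put vehicle and untransfected controls through identical heating to reveal drift and leak.

Four points barely constrain three parameters, so call the EC50 unresolved if the curve still rises steeply at 100 µM. Otherwise, report an apparent EC50 for heat-primed channels at 42 °C. The evidence for this approach is limited and 42 °C is only a working value, so check in your first cells that the currents really flatten.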